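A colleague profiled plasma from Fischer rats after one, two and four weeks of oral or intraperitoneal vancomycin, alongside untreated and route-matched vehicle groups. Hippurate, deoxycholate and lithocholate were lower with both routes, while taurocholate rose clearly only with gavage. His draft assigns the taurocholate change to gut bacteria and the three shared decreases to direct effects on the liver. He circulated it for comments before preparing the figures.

The liver attribution does not follow. It requires the injections to have spared gut bacteria, yet falling secondary bile acids suggest otherwise. Mainly renal clearance leaves room for some vancomycin to reach the intestine. Taurocholate is a more selective indicator of gut exposure, but it can stay flat after injection while bacterial products decline. Hippurate tends to drop whichever route is used.

Reanalyze the values as log10(value / concurrent untreated median), with treatment and day fixed and animal random. Contrast each arm with its vehicle, then cluster the responsive metabolites' t-values. If the routes look alike and the secondary bile acid decreases recur across days, withdraw the injected arm as a systemic reference, since it could understate the microbial contribution.

Next, measure drug and community composition in feces from both arms. Check kidney injury markers too, remembering that hippurate also requires host glycine conjugation. Biliary delivery has not been established, so for now the draft should describe the shared decreases as compatible with microbial disruption by both routes.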